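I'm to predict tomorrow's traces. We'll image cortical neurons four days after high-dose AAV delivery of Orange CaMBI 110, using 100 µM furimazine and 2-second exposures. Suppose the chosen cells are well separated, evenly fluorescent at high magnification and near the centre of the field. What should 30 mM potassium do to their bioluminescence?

That is a lot of protein per cell, and crowded molecules can gather into clumps that contribute little signal. Overexpressed CaMBI does form puncta, and cells containing them barely glow or respond. Should I predict flat traces?

For that, the sensor would have to have aggregated, which shows as fluorescent specks. These cells are evenly filled, and day 4 falls within the usable period, so the ordinary prediction holds.

I'll expect a modest brightening on a baseline that sinks as substrate is consumed. We can record as planned, subtract background, fit the unstimulated frames with an exponential decay to a plateau, and report each cell's fractional rise above that fit.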